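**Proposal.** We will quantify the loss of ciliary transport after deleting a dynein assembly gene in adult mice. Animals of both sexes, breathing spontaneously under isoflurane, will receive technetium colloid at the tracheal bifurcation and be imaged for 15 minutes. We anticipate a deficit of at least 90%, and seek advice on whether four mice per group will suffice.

**Review.** The sample size assumes that the measured outcome has only one source. Where it has two, eliminating one produces a smaller effect than its true role warrants. In yeast, adaptor proteins needed for drug-triggered removal of a surface transporter in one medium appear needless in another, where an unexplained bypass operates.

Here the additional source is the animal's own breath, which sweeps mucus up the trachea. Even complete immotility may give a deficit of only about 20%. Four mice could miss that, and forty would measure the wrong quantity precisely. Subtracting an immotile baseline also fails, because airflow contributes mainly when cilia don't.

Please deposit tracer immediately after confirmed death by ketamine/xylazine overdose, holding both groups horizontal at 37°C, and compare initial five-minute slopes. Since other groups' experience varies, run a pilot: controls should stay close to their live rate, roughly 8–11% per minute, and known immotile mice should be near zero. If that holds, calculate group size from your anticipated deficit and the pilot's variance.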